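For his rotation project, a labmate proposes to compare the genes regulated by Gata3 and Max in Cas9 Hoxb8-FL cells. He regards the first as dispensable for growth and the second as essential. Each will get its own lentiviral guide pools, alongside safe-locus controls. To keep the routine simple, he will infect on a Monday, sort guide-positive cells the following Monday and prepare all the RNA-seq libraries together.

The week-long gap is the weak point for both genes. Max knockouts need collecting before their survival falls. Being dispensable doesn't protect Gata3 either, as its signature in this system can be obvious on days 3–5 and missing from day 7. He could wrongly decide that it controls very little.

He should sort Gata3 pools on Friday, day 4. Wednesday, day 2, is a workable choice for Max, though it has no demonstrated advantage, and Max still gives a clear signature on day 4. Every sort needs safe-locus controls collected alongside it.

Since the fading is not consistent from lab to lab, the second Monday is worth keeping as a test. He can sample the same cultures again, compare the strength of the expression changes and deep-sequence the edited sites at both times. Losing frameshifts along with the signal would suggest overgrowth by functional cells without proving it.

I would approve the project with the first-week samples as its main data, allowing a later harvest only for a gene whose response stays as strong.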